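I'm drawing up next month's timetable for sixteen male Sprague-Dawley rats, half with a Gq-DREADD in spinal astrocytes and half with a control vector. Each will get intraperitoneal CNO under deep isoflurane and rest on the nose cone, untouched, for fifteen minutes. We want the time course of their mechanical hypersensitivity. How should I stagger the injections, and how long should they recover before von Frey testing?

Take the isoflurane out of the timetable. Dosing that way leaves mechanical thresholds unchanged even after complete recovery, and anesthetizing both groups alike won't restore the response. Whether the culprit is missing touch and movement, as I suspect, or a direct action of the gas, awake dosing gives you the hypersensitivity.

Record baselines, then inject both groups with 3 mg/kg CNO while awake and let them move freely. Space the injections by the time one von Frey session takes, and book each rat for about 1.5, 4.5, 24 and 48 hours after its dose.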